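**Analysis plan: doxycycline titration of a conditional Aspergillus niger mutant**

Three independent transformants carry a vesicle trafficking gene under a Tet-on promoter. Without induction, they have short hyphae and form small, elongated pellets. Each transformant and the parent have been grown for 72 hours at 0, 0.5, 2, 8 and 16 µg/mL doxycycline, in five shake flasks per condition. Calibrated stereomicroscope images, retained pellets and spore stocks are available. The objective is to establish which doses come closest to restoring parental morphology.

**Primary outcomes.** Doses will be ranked on their gaps from the parent in maximum diameter, aspect ratio and pelleted percentage, each considered separately. Area will be descriptive because it largely repeats diameter.

**Rationale.** Morphology number behaves approximately as (solidity/aspect ratio)^1.5. If normal surface hyphae come back unevenly, the loss of solidity can absorb the gain in roundness, leaving the score unchanged despite rescue. Solidity alone could invert the order, and a combined distance containing it would carry the same bias.

**Image processing.** We will fix area cutoffs for debris, dispersed mycelium and pellets after reviewing outline overlays. Mycelial mats will be excluded. Pelleted percentage will equal pellet area divided by total fungal area, multiplied by 100.

**Estimation.** Diameter, area, aspect ratio, solidity and morphology number will each have their own dose plot showing flask summaries. For every transformant and outcome, we will estimate the difference from the parent at the same dose and the change between consecutive doses. The flask will be the unit of replication for all intervals.

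**Edge review.** No shift away from parental solidity will be scored as worsening until the pellets have been examined microscopically. Wherever outcomes disagree, we will classify the margins as healthy outgrowth, damage or segmentation failure. The uneven regrowth account rests on visual observations for a single gene, so this review will establish whether it applies here.

**Decision rule.** Smaller primary gaps will earn a higher rank. Solidity will contribute only if the edge review shows that it tracks recovery. Morphology number will serve as a summary only where its components do not pull against each other. We will report ties, conflicting outcomes and persistent defects, such as full-sized pellets that remain elongated.

**Independent check.** We will measure hyphal length and length per branch in young hyphae on agar at the same doses, and report any disagreement with the pellet ranking.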